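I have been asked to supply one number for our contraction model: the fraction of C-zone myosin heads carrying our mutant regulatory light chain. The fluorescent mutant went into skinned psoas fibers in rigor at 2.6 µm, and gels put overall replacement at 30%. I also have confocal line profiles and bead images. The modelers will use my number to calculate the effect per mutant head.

I could send them 30%, but the gel averages over the whole filament. During exchange, overlap began about 1.3 − 1.1 = 0.2 µm from the M-line. Much of the proximal P-zone was exposed, while the C-zone lay among thin filaments. Might strain on attached heads have freed their light chains faster? Access seems to matter more, so I expect a P-zone above average and a C-zone below it. Using 30% would then understate the effect per C-zone mutant head.

I'll get the point spread function from the beads and fit total intensity with blurred P-, C- and D-zone densities, starting nonspecific binding at 10%. With ρ as specific label per head and w as each zone's share of heads, my number is:

C-zone replacement = 0.30 × ρC / (wPρP + wCρC + wDρD).

The access explanation is inferred, and not every lab finds this pattern. Since blur alone dims filament tips, I'll also fit a blurred uniform model. If it does equally well, I'll send 30% with the uncertainty that the zonal fit allows.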